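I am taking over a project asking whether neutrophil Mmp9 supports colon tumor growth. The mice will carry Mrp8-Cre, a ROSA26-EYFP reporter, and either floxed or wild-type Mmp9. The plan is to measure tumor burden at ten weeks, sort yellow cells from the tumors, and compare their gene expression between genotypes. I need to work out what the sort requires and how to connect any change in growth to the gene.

I am being asked to treat yellow cells, neutrophils and mutant cells as one population, and I don't yet know that they are.

Lyz2-Cre gives me a reason to look. In one mammary tumor model, two copies with a single EYFP allele label almost every alveolar macrophage but only about half of tumor monocytes and macrophages. Tumor neutrophils, in mice that also have stabilized β-catenin, come to about a fifth, below the lung figure. Not every lab finds the same, and none of this tells me how Mrp8-Cre behaves in colon tumors. I will have to measure that.

First, I will take tumors from about three reporter mice per genotype at ten weeks, since labeling in healthy blood might not carry over.

Second, I will gate live CD45+CD11b+Ly6G+ cells without looking at YFP, remembering that granulocytic suppressor cells can fall in there too.

Third, I will set the YFP cutoff for each population and tissue with a Cre-negative tumor-bearing mouse. Alveolar macrophages suit Lyz2-Cre as a positive control, but for this neutrophil driver I will try identically processed marrow neutrophils.

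Fourth, I will divide YFP-positive neutrophils by all neutrophils in each tumor. If the fraction is high in both genotypes, I can keep the YFP sort within that gate and budget yields from my numbers. If it is low, I will first try sorting on antibodies alone.

Fifth, I will examine Mmp9 itself. It is a separate locus, so a dark cell need not have an intact copy. I will run quantitative PCR for the floxed segment on DNA from sorted neutrophils, normalized to an unaffected locus. One minus the ratio to Cre-negative floxed cells estimates the recombined fraction.

I will schedule this pilot and the PCR before committing the main cohort.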